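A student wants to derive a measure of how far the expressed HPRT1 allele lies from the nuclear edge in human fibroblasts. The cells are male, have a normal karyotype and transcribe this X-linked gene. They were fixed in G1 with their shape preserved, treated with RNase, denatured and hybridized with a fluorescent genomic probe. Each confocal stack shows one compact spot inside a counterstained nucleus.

Begin with what the probe binds. A spot made of RNA can lie away from its gene and needs checking against a DNA signal. Here, RNA was digested and the DNA denatured, so the spot is the locus itself. With one X chromosome, it is also the expressed copy.

The spot's centre (x, y, z) therefore gives the allele's coordinates. Its distance to a boundary point (a, b, c) is √((x − a)² + (y − b)² + (z − c)²). Work in micrometres and take the minimum over the nuclear surface, as usual.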